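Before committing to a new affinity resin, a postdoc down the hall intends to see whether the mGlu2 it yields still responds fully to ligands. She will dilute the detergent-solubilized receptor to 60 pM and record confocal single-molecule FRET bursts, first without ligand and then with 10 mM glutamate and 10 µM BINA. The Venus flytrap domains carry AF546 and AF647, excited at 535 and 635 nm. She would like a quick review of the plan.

The usual approach is to add a saturating dose of modulator and treat it as invisible because it carries no label. The flaw is that an unlabeled addition can still contribute light. In confocal measurements of solubilized mGlu2, adding BINA raises the fluorescent background under 488 nm excitation, which makes single receptors harder to pick out. That is known from practical work at the microscope, without a quantified comparison, and it is why samples with an AF488 donor get only 1 µM.

Her donor, however, is AF546, and she excites it at 535 nm. No 488 nm light reaches the sample, and 10 µM BINA is the established working dose for this configuration. It makes no difference to her whether the blue-excited emission comes from the compound, an impurity or the solvent.

The plan is sound as written. She should add 10 mM glutamate and the full 10 µM BINA, collect her bursts, and judge the resin by the shift from the ligand-free histogram.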